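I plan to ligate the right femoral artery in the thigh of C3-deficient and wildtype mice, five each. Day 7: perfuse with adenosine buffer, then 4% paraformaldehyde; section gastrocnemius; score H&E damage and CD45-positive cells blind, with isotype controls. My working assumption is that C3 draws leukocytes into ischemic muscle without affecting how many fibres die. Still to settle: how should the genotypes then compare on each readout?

Let's separate what each readout counts. H&E shows us how much muscle was injured, while CD45 shows how many leukocytes are present on day 7. Perfusion washes out most circulating cells, so we are mainly counting those in the tissue.

Could the operation or processing create that picture without ischemia? The wound is in the thigh, well away from the gastrocnemius, so we would need something like sciatic nerve injury or spreading infection to affect the calf substantially. Both are unlikely with a clean ligation, and a week of denervation mainly shrinks fibres. Processing can tear sections, but it cannot produce regenerating fibres or a cellular infiltrate. Lost blood flow is much the likeliest cause, and the opposite calf gives us a convenient processing check.

We should also ask whether fewer phagocytes would change the damage score by slowing debris clearance. That could shift the balance between necrotic and regenerating fibres, even with equal initial death. It should have little effect on their combined area, so we count both ghost fibres and centrally nucleated fibres as damaged.

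On your assumption, then, we expect a similar damaged fraction of gastrocnemius in both genotypes, with fewer CD45-positive cells per square millimetre of damaged tissue in the C3-deficient mice. Their counts should still exceed those in uninjured muscle, because chemokines and other signals also recruit leukocytes. Equal or higher counts in the knockouts would argue against your recruitment assumption at this time point.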